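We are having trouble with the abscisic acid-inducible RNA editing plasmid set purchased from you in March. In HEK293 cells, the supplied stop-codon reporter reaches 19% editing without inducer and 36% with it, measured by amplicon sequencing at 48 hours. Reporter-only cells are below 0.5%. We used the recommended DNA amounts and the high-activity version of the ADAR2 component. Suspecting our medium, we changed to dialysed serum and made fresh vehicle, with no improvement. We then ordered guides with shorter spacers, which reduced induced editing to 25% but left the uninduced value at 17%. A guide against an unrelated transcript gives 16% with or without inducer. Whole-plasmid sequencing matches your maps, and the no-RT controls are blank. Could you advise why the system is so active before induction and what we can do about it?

The likeliest cause is that the high-activity ADAR2 component edits the reporter without being recruited. Abscisic acid controls only recruitment, while the deaminase is always active and probably acts on folded regions of the transcript. Your unrelated guide gives nearly the whole background, which explains why changing medium and spacers did not help.

Please try that component at one third, one tenth and one thirtieth of its current amount, keeping total DNA constant with empty vector. Return to your original guide, and compare induced and uninduced editing at 24 and 48 hours. Include wells with only reporter and ADAR2 component, where similar background would confirm the diagnosis.

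Titration may be insufficient, so compare a lower-activity or wild-type deaminase alongside it, choosing the best induced-to-uninduced ratio that still gives enough editing. It is also worth testing your intended endogenous target now, as an abundant reporter can overstate leakiness. For very tight control, a split deaminase is the fallback.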